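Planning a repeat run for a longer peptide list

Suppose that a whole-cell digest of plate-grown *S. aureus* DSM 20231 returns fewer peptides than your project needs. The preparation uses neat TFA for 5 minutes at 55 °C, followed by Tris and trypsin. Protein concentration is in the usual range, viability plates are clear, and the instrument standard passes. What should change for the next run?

Replace the acid workflow with bead-beating, starting from fresh cells. Expect approximately three times the peptide identifications that TFA gives for this material. Clear plates and a normal concentration do not establish good coverage.

Heat washed cells in 2% SDS (95 °C, 10 minutes). Disrupt them with 0.1 mm silica beads in three 45-second pulses at 6.5 m/s, spaced 90 seconds apart. Centrifuge, and take the supernatant through SP3 cleanup and digestion. Judge the new preparation by its peptide count at the same load and instrument settings.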